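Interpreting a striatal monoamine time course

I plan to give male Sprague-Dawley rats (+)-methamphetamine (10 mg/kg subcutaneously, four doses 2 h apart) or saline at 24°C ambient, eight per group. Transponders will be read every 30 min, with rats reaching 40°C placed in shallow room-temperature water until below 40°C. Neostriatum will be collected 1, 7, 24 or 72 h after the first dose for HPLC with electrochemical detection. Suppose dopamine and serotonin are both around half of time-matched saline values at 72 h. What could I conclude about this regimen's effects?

The straightforward reading is that this regimen substantially depletes both dopamine and serotonin in the neostriatum, and that the loss outlasts the acute drug exposure. Your 72 h samples are taken 66 h after the last injection. Methamphetamine's half-life in rats is roughly an hour, so the drug will be long gone, and the time-matched saline groups account for injections, time of day and tissue processing.

The cooling deserves a thought, because hyperthermia contributes to methamphetamine's damage to monoamine terminals, and keeping rats near normal temperature can greatly reduce it. Your procedure does much less than that. It begins only at 40°C, roughly 2–3°C above normal, and stops once the animal drops below that threshold, so the rats can still be hyperthermic for hours. More decisively, any protection would push transmitter levels towards the saline values. That could complicate a finding of no depletion, but you would have a loss of about half despite it. Brief immersion in room-temperature water is not a plausible cause of such a loss days later. Uncooled rats might show greater depletion, but more would also die, leaving a selected group of survivors.

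The straightforward reading therefore holds. Provided the difference is clear against the variation among your eight rats per group, you can conclude that four 10 mg/kg doses at 24°C, with cooling at 40°C, reduce neostriatal dopamine and serotonin content by about 50% at three days. This is the pattern expected of a neurotoxic regimen, although tissue content alone does not establish terminal degeneration or permanence. The earlier samples will show how each deficit develops, bearing in mind that the 1 h group has received only one dose and the 7 h group is one hour past its fourth. Report the temperature records and cooling rule as part of the regimen.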